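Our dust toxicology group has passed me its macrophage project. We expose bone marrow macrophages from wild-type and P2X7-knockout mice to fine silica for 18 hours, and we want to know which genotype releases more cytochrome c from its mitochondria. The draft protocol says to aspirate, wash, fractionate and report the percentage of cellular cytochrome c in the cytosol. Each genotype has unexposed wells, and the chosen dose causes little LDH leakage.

I should compare each genotype's mitochondrial loss against its unexposed control, and collect vesicles from the medium. Macrophages shed microvesicles, and over 18 hours these could carry off released cytochrome c without much LDH escaping. If wild-type cells export more, their cytosolic percentage will make them look less affected than they are, perhaps even less affected than the knockouts. The support for P2X7-dependent loading comes from limited work in microglia, so I must check whether it applies here.

The harvest will now begin with saving all media, including those of the controls. A 10-minute spin at 800 × g and 4°C recovers floating cells, which go back with the attached ones. A second spin at 10,000 × g, initially for 30 minutes, gives the vesicles. Each lysed pellet gets 1 µg of carbonic anhydrase to track loading.

Next I count the cells and separate cytosol from mitochondria, working out the digitonin dose for each genotype. Known cell equivalents of mitochondria (M), cytosol (C) and vesicles (V) go on the blot. Dividing M by a marker that silica does not alter, perhaps COX IV, gives m.

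The percentage lost is L = 100 × (1 − m_silica/m_unexposed). My answer is L(wild type) − L(knockout), in percentage points, with a confidence interval over independent marrow preparations. C and V belong in the same figure.

Then I balance the amounts. If the total holds steady, the silica-induced shift in (C + V)/(M + C + V) should order the genotypes as L does. If some is missing, I test the remaining medium and report net depletion, because breakdown or slower synthesis could contribute. V needs its own cytochrome c measurement, since equal vesicle protein can hide unequal cargo, and a mitochondrial marker to flag contamination.

Should extracellular cytochrome c prove negligible in every group, the draft's cytosolic percentage will do after all.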